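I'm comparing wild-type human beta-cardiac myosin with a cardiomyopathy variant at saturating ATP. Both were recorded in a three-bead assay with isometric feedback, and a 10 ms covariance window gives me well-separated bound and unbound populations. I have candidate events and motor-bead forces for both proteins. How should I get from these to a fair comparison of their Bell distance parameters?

Start by deciding which candidates belong to the same attachment. With feedback on, covariance can briefly reach the unbound level while the head holds on. Treating those moments as detachments inflates slow rates proportionally most, shrinking the distance parameter, and the two proteins need not be affected equally.

Work from the complete list, including the shortest candidates. Combine consecutive events when two things are both true: they are less than 20 ms apart, which is twice your window, and motor-bead force stays away from baseline between them. Judge baseline by the mean and noise of nearby long unbound stretches.

Next, exclude events shorter than 20 ms. Average each remaining event's force, omitting its first and last 2 ms, and subtract the relaxed baseline after its final detachment. Include the 20 ms cutoff in your Bell fits.

Report the merged fraction for each protein, and inspect low-force merges, where the force criterion is weak. The gap limit has not been optimized, so see how your comparison changes with other limits and with none merged.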